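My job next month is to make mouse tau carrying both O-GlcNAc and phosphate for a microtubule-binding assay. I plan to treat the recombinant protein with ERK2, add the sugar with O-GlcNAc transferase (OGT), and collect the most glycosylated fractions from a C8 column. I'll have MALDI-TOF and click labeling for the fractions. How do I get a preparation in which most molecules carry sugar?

I should plan on glycosylating and enriching before adding kinase, and pilot both orders. OGT leaves its job unfinished, so I depend on the column. With full-length S262A tau in vitro, C8 enriches the glycosylated protein while it is unphosphorylated. After phosphorylation, on limited evidence, MALDI-TOF detects no enrichment. My original order might buy about 1.4-fold more sugar but cost me the purification.

My mouse construct could differ. I'll glycosylate phosphorylated and unphosphorylated aliquots identically, fractionate each, and compare sugar per protein across the fractions by click labeling, which needs no resolved masses.

I'll also check phosphate counts and NMR site occupancies against a sugar-free control. In S262A tau, prior glycosylation barely changes the totals from near-saturating ERK2 or brain extract, although extract phosphorylates S404 less.

If both aliquots enrich, I'll choose by yield and site pattern. If neither does, I'll try another separation or ligation. If only the unphosphorylated one does, I'll glycosylate, pool the rich fractions, recycle the poor ones through OGT and C8, and use ERK2 last.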